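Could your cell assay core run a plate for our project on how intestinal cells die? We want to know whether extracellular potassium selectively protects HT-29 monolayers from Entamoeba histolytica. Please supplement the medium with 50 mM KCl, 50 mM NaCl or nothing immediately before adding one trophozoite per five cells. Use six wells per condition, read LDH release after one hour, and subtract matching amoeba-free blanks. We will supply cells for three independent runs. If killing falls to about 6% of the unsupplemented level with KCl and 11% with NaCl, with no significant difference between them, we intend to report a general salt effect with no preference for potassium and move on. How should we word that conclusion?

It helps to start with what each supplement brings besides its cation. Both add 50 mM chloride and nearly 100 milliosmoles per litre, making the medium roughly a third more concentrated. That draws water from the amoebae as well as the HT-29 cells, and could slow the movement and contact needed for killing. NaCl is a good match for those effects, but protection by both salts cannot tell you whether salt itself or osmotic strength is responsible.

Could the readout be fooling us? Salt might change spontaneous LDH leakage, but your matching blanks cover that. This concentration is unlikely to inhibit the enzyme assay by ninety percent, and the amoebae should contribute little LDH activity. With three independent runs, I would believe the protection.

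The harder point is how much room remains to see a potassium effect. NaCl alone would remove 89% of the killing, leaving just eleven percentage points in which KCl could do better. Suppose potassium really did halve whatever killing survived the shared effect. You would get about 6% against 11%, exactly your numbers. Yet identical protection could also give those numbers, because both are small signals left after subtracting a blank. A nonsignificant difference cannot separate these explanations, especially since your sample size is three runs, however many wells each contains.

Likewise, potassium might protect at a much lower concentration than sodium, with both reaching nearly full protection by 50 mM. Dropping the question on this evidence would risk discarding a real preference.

When the supplement goes into the well, the two cations change by very different proportions. Ordinary medium holds roughly 5 mM potassium and 140 mM sodium, so adding 50 mM raises potassium about tenfold but sodium by only a third. Adding just 5 mM KCl would still double the potassium outside the cells, weakening the gradient that drives it out, while raising osmolarity by only about 3%. Could so small an addition already protect?

If potassium has an action of its own, it may well show at doses where sodium does little. If only the shared salt load matters, the two should lose their effect together. We cannot tell which from the top dose, but a dilution series would show it.

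I would hold the conclusion and write only: "Both salts protected almost completely at 50 mM, a dose that may mask a potassium preference." Then let us run each salt at 0, 3, 6, 12, 25 and 50 mM added, keeping your blanks and three runs, and judge selectivity by whether KCl halves killing at a reliably lower concentration.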